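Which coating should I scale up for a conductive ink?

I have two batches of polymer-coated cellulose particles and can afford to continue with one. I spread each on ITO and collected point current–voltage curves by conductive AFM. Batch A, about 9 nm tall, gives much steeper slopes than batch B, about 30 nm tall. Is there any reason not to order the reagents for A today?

Hold the order until you have compared both batches with known insulating and conducting particles at matching heights. A may win simply because the tip sits closer to the ITO. Leakage can resemble particle conduction up to roughly 20 nm, well outside tunnelling range. Experience varies between labs, with much smaller limits on some instruments, so yours needs testing.

Put vaterite and gold on the same ITO, covering both height ranges. Vacuum-dry all specimens overnight and measure them dry with one tip type and fixed settings. Plot each near-zero slope, dI/dV, against the tip's contact height above the ITO. Your cutoff is where vaterite sinks into the noise while gold remains high. Only points above it should influence your purchase.

If that excludes A, its conduction is undecided. Make smooth, continuous deposits of both materials at similar heights above the cutoff, avoiding loose heaps, whose poor contacts can hide conduction. These give supporting evidence about which material conducts, though they will not supply absolute conductivities.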